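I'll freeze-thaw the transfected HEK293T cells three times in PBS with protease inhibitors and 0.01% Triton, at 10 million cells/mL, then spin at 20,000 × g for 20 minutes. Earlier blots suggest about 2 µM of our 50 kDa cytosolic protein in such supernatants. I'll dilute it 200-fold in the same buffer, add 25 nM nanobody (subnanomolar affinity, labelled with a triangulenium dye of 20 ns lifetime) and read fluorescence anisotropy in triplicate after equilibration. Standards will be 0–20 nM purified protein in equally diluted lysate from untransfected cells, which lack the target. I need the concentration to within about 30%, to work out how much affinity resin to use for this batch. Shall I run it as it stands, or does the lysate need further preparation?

Reading concentration from anisotropy works with purified components because binding changes the probe's tumbling appreciably, the bound fraction tracks the target, and nothing else contributes much signal. Each of these has to survive the move to lysate.

A nanobody of about 15 kDa should have a rotational correlation time near 6 ns, rising to roughly 25 ns in the complex. That change would be poorly resolved with a short-lived dye, but a 20 ns lifetime suits it well. Local dye motion may narrow the window, which the standards will reveal directly.

The expected target concentration after dilution is 10 nM. With 25 nM nanobody and subnanomolar affinity, nearly all of it should bind, occupying about 40% of the probe. The sample should therefore fall in the middle of an almost linear range, with room for the blot estimate to be twofold low.

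The lysate itself could add viscosity, scatter, fluorescence or nonspecific binding. However, ten million cells per mL gives roughly 1–2 mg/mL protein, or only 5–10 µg/mL after dilution. That is too little to affect viscosity, and the spin removes the larger scattering particles. The Triton is slightly below its critical micelle concentration, and any remaining background is shared by standards made in the same buffer and equally diluted lysate.

Those standards would not reproduce a target that is masked or enlarged by cellular partners. Yet 2 µM at this cell density corresponds to about 100 million copies per cell, far more than almost any specific partner could occupy, and dilution will favour dissociation of weak complexes. Large aggregates should pellet, while any intrinsic oligomerization should also occur in the purified protein at the same concentration. A small residual population of larger complexes remains possible, but even a tenth of the target being effectively immobile would bias the result by only around 15%.

Finally, freeze-thawing may not release all the protein. That affects yield, but the resin has to accommodate only what is in the supernatant, which is what is being measured.

I expect the assay to meet the 30% tolerance and see no reason for further lysate preparation. Run it as it stands.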